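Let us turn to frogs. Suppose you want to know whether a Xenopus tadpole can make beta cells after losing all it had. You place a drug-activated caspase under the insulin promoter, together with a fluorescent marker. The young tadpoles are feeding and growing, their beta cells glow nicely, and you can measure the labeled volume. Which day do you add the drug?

Let cell division decide. A glowing tissue may still contain immature cells that express the caspase only after washout, and their growth can pass for regeneration. So label untreated tadpoles with EdU for 48 hours at successive stages, and find where beta cell labeling drops. Try ablating on both sides of that drop. A few days after washout, you want treated volume over control volume near zero, with hardly any EdU-positive beta cells. That pilot matters, because we are borrowing a principle from zebrafish acinar cells, and it may not transfer.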